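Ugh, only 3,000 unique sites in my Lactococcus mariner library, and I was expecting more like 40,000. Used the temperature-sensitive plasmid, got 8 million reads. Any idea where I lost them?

My best bet is jackpotting. With a temperature-sensitive plasmid, transposition can start during permissive growth, so a few early mutants take over before the shift. Eight million reads is ample for 40,000 sites, provided most of them map to the chromosome.

Check the mapping summary and reads per site first. If a few sites take most of the reads, rebuild from ten to twenty independent transformants, keep growth at 28 to 30 °C brief, shift them separately to about 37 °C, and pool only at the end.

If many reads run into the vector, the plasmid persisted or integrated, and many resistant colonies weren't true mutants. Patch 100 colonies for the backbone marker, or test by PCR. If retention is high, dilute further before shifting, use prewarmed plates, and select only for the transposon.

If counts are fairly even, suspect a bottleneck, either in the colonies harvested or in the sequencing prep. For 40,000 sites, you'd want roughly 100,000 independent colonies. Low DNA input, poor ligation or excess PCR can also hide a good library and skew the counts.

Before rebuilding, make a second prep from the same pool with a few micrograms of DNA and minimal cycles. Recovering the same 3,000 sites means the pool is limited, whereas many new ones mean you probably only need to redo the prep.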